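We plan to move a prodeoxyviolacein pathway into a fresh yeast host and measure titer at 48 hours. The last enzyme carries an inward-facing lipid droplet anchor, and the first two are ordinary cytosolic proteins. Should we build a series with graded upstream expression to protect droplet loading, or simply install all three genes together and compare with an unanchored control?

Adding several proteins at once raises the question of whether they need the same limited site. One drug can slow another's export from cells, for example, possibly by occupying the inner face of their transporter.

On droplets, several anchored enzymes can likewise yield less than the best one alone, apparently by competing for surface. Findings differ among labs, so such combinations need checking against the best single fusion.

That competition requires a second anchored protein, however, and your upstream enzymes stay in the cytosol. You already have the recommended starting design, with one anchor on the enzyme whose substrate most favors oil, in an orientation that suits it. Install all three genes together and run your ordinary comparison.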